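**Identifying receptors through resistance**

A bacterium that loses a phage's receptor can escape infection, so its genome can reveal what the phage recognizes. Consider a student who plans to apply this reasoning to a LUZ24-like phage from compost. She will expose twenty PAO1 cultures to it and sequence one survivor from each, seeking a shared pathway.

Her success depends on the growth medium. In LB, some LUZ24-like phages reproduce but spare too many PAO1 cells for resistant mutants to emerge. In acetate minimal medium, they clear the culture and select mutants lacking Psl, the polysaccharide they bind. Sparse Psl in LB is one candidate explanation, alongside growth rate and O-antigen shielding.

Because laboratories obtain different results, she should compare infected and phage-free growth curves in each medium. LB remains appropriate if it clears and yields verified receptor mutants. When clearing occurs only in minimal medium, she should select there.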